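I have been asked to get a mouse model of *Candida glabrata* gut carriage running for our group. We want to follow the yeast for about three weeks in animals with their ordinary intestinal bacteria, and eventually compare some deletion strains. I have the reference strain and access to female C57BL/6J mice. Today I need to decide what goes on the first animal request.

I should start with a plain-water pilot, giving several cages of chow-fed mice one gavage of 10⁸ wild-type cells. Antibiotics would lift my counts but disturb the bacteria we care about. I can hope for around 10³ CFU/g in the day-21 cecum, so I'll need undiluted plates. Only one facility supports that hope, though. Other labs' mice can clear such doses inside a week, and the difference is unexplained. I want most mice holding a plateau and saline controls negative. If plates go blank, I'll check viability and my detection limit, then take clearance seriously.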